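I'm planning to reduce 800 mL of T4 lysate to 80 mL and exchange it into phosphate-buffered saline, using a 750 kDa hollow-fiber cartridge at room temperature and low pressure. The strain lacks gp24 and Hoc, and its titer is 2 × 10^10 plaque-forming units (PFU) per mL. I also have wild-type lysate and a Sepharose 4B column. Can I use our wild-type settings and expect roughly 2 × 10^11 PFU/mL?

Hold back the 800 mL for now. T4 lacking both of these head proteins loses more infectivity in this procedure than other tested variants, so wild-type recovery will overpredict your yield. The reason remains unsettled.

Split a small sample of each lysate into an untouched portion, a portion diluted at least 100-fold into your saline, a cartridge portion and a column portion. Centrifuge the last and pass it through a 0.22 µm filter before loading. Match times and temperatures, and reproduce your intended pressure, flow and pump passes.

That day, run replicate plaque assays on inputs, outputs, a cartridge rinse and the liquid that crossed the membrane. For each strain, divide output titer × volume by input titer × volume. Titer alone would mislead you: ending with 80 mL at your original titer would mean losing 90%.

A drop in untouched lysate calls for cooler or quicker handling, and a drop in buffer alone calls for testing another buffer. Phage crossing the membrane calls for an intact or tighter one, and phage in the rinse calls for a flush. For other cartridge-only losses, try lower flow.

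The column yields infectious but diluted stock, so move the batch to it only if your measured recovery is higher.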